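To estimate how many HIV particles cells release, virologists often measure the structural protein Gag in the culture fluid. Yet a drug that blocks assembly can raise that total while particle release collapses, probably because loose Gag escapes and the antibody counts it too.

Cancer researchers measuring small tumors in a mouse's cheek catch muscle between their calipers. An almost tumor-free animal can register a sizeable volume, however often it is measured. Both readings include something besides their target, and mislead most when the target is scarce.

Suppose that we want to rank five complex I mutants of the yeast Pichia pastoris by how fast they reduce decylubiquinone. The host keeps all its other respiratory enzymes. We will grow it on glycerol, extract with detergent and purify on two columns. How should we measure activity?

The obvious readout, NADH disappearance, is another inclusive total. Any second enzyme consuming NADH would be the loose Gag or the muscle, flattering the weakest mutants most.

In another yeast, Yarrowia, the alternative dehydrogenase NDH2 can survive nickel-affinity and size-exclusion purification in variable amounts. Inactive mutants then seem active and resistant to the inhibitor piericidin A. Suspect the same in Pichia, and assay with 200 µM deamino-NADH, which Yarrowia's NDH2 essentially cannot use. Run NADH alongside, each with and without 1 µM piericidin. Insensitive activity found only with NADH would indicate carryover. Before dividing any deamino-NADH rate by enzyme content, establish that it exceeds that of inhibited wild type.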